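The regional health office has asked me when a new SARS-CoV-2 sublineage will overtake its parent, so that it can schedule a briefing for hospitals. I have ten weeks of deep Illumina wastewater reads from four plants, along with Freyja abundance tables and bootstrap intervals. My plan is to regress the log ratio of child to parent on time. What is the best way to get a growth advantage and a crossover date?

Re-estimate the proportions before fitting any trend. Freyja uses one barcode per lineage, so additional mutations in circulating genomes, especially those shared with neighbors, can transfer abundance between parent and child. That bias can change as the population changes, distorting both your slope and your date. High depth and narrow bootstrap intervals do not rule it out.

1. Run WEPP on each sample with its reads, primer positions, reference and a complete, lineage-labeled mutation-annotated tree spanning all ten weeks. It selects individual genomes (haplotypes) from the tree and fits their abundances.
2. Sum these into separate child and remaining-parent groups, resolving aliases. If indistinguishable haplotypes span both, pool them, and do not derive a ratio from that sample.
3. For each plant, fit ln(child/parent) = a + st, with t in weeks. The weekly growth advantage is s, and crossover occurs at t = −a/s, assuming s stays constant.
4. Test the split on simulated mixtures of real genomes, and check the trend against clinical proportions, allowing roughly a week's lag.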